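A paler liquid seems to mean more bacterial slime. Microbiologists estimate secreted polysaccharide from how much Congo red dye leaves a culture when the cells are spun out. But the antibiotic gentamicin can precipitate the dye too, and the bacteria get the credit. Any measurement by disappearance can absorb a second kind of loss unnoticed.

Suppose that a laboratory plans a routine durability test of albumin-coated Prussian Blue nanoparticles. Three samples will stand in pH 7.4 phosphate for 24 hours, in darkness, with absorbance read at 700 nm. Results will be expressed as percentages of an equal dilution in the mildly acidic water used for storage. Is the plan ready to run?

Here too, all missing colour is assigned to one process, although sample and reference differ in another respect. Breakdown corresponds to polysaccharide binding, and the change of pH to the antibiotic. On entering this buffer, the particles' absorption band moves to shorter wavelengths and drops by about a fifth in seconds. The plan would report that as decay.

Unlike the precipitated dye, however, nothing has left the liquid, and acid restores the colour. Nor can the buffer be omitted, since it is the condition being tested. So change the reference. Blank with plain buffer, mix the particles into that same buffer, and read within a minute. Call this 100%, and compare each sample's later readings with its own first one.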